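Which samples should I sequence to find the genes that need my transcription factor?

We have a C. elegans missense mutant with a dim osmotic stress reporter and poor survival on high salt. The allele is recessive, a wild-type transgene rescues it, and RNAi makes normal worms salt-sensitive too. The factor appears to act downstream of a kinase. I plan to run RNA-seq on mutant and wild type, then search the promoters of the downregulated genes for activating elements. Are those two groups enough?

A factor jammed in a repressing state can give the same recessiveness, rescue and salt sensitivity as a dead one. Some factors repress until signaling makes them activate, so your downregulated list could include genes that are expressed perfectly well without yours. The promoter search would inherit that mistake.

Before sequencing, feed the RNAi to the mutant itself, alongside wild type and empty-vector controls. Verify depletion, and score fluorescence separately from survival. If the mutant brightens, its protein was holding expression down. Survival should recover only toward the null level, since worms lacking the factor may still fail to induce protective genes.

Then obtain nulls, ideally two independent ones. If missense homozygotes and missense/null animals are both worse than null homozygotes, the allele has a harmful activity. If it is never worse than the null and effective knockdown does not revert it, loss of function is reasonable.

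Either way, sequence wild type and nulls, each with and without salt. Take genes that lose induction into your promoter search, and analyze the missense strain separately.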